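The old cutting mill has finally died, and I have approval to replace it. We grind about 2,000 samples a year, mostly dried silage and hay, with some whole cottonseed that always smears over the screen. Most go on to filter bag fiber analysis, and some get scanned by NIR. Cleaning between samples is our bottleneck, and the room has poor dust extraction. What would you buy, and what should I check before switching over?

I'd buy another cutting mill, with a chamber that opens without tools, a removable rotor, variable speed and a cyclone collector. The Retsch SM 300 and Fritsch Pulverisette 19 are both worth a demonstration. Get 1 mm screens for filter bags, a 4 to 6 mm screen for coarse grinding, and spares. Include a fine dust extractor in the order, with a pickup where you open the mill, because cleaning releases much of the dust.

A cyclone sample mill is largely self-cleaning and better if NIR becomes your main work. However, it needs precut forage, and its finer grind can escape filter bags and lower your fiber values.

Cottonseed will smear in either. Freeze it or grind it with dry ice in a vented setup, use a 2 mm or coarser screen, and extract the fat with acetone before fiber analysis.

Before ordering, try your worst samples and time the whole cycle, including cleaning. Check the power supply too. Before switching, grind about 20 samples both on the new mill and on a borrowed one like your old model, then compare NDF, ADF and NIR predictions in the same run. Retained unground material with old results is the fallback. A shift in particle size may call for an NIR bias adjustment, so record the changeover date.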